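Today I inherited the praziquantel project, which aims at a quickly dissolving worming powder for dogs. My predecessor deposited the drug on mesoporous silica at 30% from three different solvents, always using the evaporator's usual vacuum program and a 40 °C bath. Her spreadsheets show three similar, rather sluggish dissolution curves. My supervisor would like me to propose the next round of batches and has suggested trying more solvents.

What did those batches share? All were evaporated cool. With fenofibrate, that habit leaves some crystals and gives much slower release than atmospheric boiling, and temperature can matter more than which solvent is used. The likely explanation is that heat holds the drug in solution long enough to reach the pores. So I should try heat before more solvents or a lower loading.

I cannot assume this transfers, since the evidence rests on one drug and one silica. First I will confirm that praziquantel dissolves well in ethyl acetate and tolerates 77 °C. If it degrades, I will find a lower-boiling solvent.

Then I will make two 30% batches. One follows the old program. The other turns at 50 rpm, vented and boiling at atmospheric pressure, until no liquid shows. Both finish with 30 minutes below 10 mbar and a residual solvent check.

I want calorimetry, diffraction and two hours of non-sink dissolution on each. I will calculate f2 = 50 log10[100/√(1 + D)], with D the mean squared difference in percent released. If f2 falls below 50 and the hot batch leads, I will switch.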